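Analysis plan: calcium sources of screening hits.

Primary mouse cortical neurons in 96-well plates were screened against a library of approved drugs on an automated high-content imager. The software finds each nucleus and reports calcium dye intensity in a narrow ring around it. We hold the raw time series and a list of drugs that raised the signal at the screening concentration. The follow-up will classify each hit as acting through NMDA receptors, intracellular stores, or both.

A calcium rise near the nucleus can resist MK-801 and vanish under store blockade while the same neuron admits substantial calcium through NMDA receptors. The probable reason is that stores are plentiful in somata and the receptors lie mainly on dendrites. No hit will therefore be classified from ring measurements alone.

1. We will run vehicle and several concentrations of each hit, because somata may reveal MK-801 sensitivity only at the upper end. Each will be tested unblocked, with 0.5 µM MK-801, with 200 µM ryanodine plus 2.5 µM bastadin 12, and with both treatments. Ryanodine alone can fail against some releasers. MK-801 must block a glutamate response.

2. We will replace the rings with three masks, covering somata, neurites and all cellular area, generated by fixed rules from baseline images with processes in focus. Neurites stay separate because bright somata can dominate an average. Every mask must register an NMDA response.

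3. After background subtraction, we will compute (F − F₀)/F₀ against each mask's baseline, F₀, near one and five minutes, since block may become clearer later.

4. Sister cultures will receive ⁴⁵Ca with each treatment for ten minutes, then be washed in ice-cold calcium-free buffer containing 2 mM EGTA, lysed and counted. This check is mandatory for hits that appear insensitive to MK-801. Whole-well fluorescence will serve only as support, given its drift and low sensitivity.

5. Because blockers move basal uptake, fractional block will be 1 − (hit with blocker − blocker alone)/(hit − vehicle). Uptake and fluorescence will not be merged into source percentages.

Hits whose evoked uptake is blocked by MK-801 will be classed as involving NMDA receptors, directly or indirectly. Uptake surviving store blockade will be considered probably independent of release. Hits with only somatic data will remain unresolved for NMDA receptor involvement. Evidence for the dendritic explanation is limited, so neurite imaging will test it without replacing uptake.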